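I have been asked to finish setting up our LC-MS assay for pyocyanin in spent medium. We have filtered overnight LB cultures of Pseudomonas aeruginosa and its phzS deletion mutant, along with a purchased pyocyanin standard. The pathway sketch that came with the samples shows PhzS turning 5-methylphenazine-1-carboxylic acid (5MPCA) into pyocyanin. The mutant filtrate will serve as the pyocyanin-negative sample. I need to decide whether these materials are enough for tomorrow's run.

Use the mutant filtrate as planned. I would hesitate if it had to supply 5MPCA, because disrupting phzS can leave little of that intermediate in the supernatant. That job would call for E. coli expressing phzA-G, phzM and a late-frameshifted phzS, with production checked by LC-MS because results vary between labs. My sample only has to lack pyocyanin, which does not depend on what becomes of the precursor. I will run the standard, parent and mutant in positive mode, and confirm that the mutant lacks the pyocyanin peak at m/z 211.0866.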